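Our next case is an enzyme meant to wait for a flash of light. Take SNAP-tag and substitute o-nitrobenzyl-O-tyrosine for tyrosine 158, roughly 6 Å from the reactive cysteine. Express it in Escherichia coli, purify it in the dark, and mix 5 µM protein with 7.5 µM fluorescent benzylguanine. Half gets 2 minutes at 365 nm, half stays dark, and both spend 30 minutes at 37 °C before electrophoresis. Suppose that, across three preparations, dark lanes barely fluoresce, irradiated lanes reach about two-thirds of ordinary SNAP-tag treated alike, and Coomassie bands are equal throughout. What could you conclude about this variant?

We can conclude that the variant is a light-activated SNAP-tag, nearly inactive in the dark and recovering about two-thirds of normal labelling after irradiation. Equal Coomassie bands rule out unequal loading, and three preparations show that the effect is reproducible. Might the bulky cage simply have ruined the fold? If the damage were lasting, removing the cage would not restore labelling, yet the same purified protein works once illuminated. Any distortion in that recovered majority must therefore reverse with light, which still gives us a switch. The position suggests that the nitrobenzyl group keeps benzylguanine from reaching the reactive cysteine until 365 nm light cleaves it, leaving the native tyrosine.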